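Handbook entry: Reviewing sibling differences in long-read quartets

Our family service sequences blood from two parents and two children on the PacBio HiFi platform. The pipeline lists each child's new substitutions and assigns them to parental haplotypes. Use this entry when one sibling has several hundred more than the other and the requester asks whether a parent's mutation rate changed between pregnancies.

Most people would first resequence the child, but that also confirms inherited variants hidden by a deletion in a parent's blood.

1. Map the calls, because hidden inheritance concentrates in one region.
2. Compare parental heterozygosity and depth there with other samples, because a dominant clone erases one haplotype regardless of read length.
3. Check which haplotype each sibling received, because only the lost one produces false calls.
4. Mask any affected region and compare counts with age expectations, because only a remaining, dispersed excess could support a changed rate.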